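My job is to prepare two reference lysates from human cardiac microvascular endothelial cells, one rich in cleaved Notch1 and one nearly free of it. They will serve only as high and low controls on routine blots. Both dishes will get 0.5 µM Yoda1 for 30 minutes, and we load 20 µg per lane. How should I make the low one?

DAPT is the obvious choice, though it has more than one action here. When two actions of a drug reach the same readout, the advertised one gets credit for both. In dendrites, T-type calcium channel blockers also shrink the voltage spike, probably inflating those channels' apparent contribution. Likewise, 10 µM DAPT can reduce Yoda1-evoked calcium entry by about 30%. To attribute a modestly reduced response to Notch, I would need calcium measurements and the ADAM10 inhibitor GI254023X.

But that error requires an attribution, and I'm making none. The lysate just has to contain very little cleaved Notch1, and it serves equally well if weaker calcium entry helps to get it there.

I'll add 10 µM DAPT with the Yoda1 to one dish and vehicle to the other, lyse at 30 minutes, equalise protein, run the usual blot and freeze aliquots.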